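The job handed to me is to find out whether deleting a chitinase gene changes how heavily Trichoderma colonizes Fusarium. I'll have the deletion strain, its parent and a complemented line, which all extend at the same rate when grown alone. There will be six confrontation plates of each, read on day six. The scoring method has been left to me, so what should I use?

People will ask whether the mutant is simply slow, but the matching extension rates answer that.

What bothers me is that one organism will be growing through another, with only the top exposed. In that arrangement, appearance can stay constant while the mass underneath changes a good deal. Trichoderma can work its way into Fusarium at the agar surface, and it can pack more or less mycelium into a given patch. If the deletion affects either behaviour, scoring overgrowth would understate the effect, and I might report that the gene doesn't matter.

I need the Trichoderma DNA content of the whole colony. I'll cut around the Fusarium outline and collect every layer within it, leaving the antagonist outside behind. Each harvest gets weighed, frozen and homogenized, and a weighed portion is extracted. For absolute qPCR, I'll use Trichoderma-specific primers to a single-copy gene untouched by the constructs, confirming that Fusarium DNA alone gives no signal. Copies per reaction, multiplied by the dilution factor, elution volume over template volume, and harvest mass over extracted mass, give the colony totals to compare on a log10 scale.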